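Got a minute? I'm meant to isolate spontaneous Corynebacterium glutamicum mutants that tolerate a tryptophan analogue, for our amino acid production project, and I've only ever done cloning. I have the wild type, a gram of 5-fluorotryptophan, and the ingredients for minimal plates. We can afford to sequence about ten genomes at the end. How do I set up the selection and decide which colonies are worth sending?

Plate independent cultures on minimal agar containing enough analogue to stop the wild type, then prioritise mutants that excrete tryptophan.

1. Use glucose minimal medium such as CGXII, including biotin and protocatechuate. Avoid yeast extract and peptone, whose tryptophan defeats the selection.

2. Dissolve the analogue in a little dilute NaOH, filter it, protect it from light and add it to cooled agar. Test about 10^8 washed cells on 0, 0.05, 0.15, 0.5 and 1.5 mg/mL, using small plates to stretch your gram.

3. Grow 15 to 20 cultures from separate colonies. Wash them and spread 10^8 to 10^9 cells each on two to four times the lowest concentration that prevents a lawn. Incubate at 30 °C for three to seven days. If nothing appears, lower the dose or plate more cells.

4. Restreak a few colonies per culture on analogue, passage without it, retest and freeze.

5. Spot them on minimal agar seeded with a washed E. coli tryptophan auxotroph, alongside the wild type. A growth halo suggests excretion, whereas resistance alone may just mean reduced uptake. If halos are absent, assay culture supernatants by HPLC.

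Sequence your parent and nine mutants from different cultures to avoid siblings, favouring producers that grow well. Look for genes hit repeatedly, especially trpE and the trp operon's leader region.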